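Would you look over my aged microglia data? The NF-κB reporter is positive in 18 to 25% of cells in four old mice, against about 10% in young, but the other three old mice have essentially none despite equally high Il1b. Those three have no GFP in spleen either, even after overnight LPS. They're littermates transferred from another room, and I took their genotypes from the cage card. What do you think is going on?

Those three mice most likely don't carry the reporter. LPS should strongly induce it in spleen, and their high Il1b suggests the microglia are just as inflamed. The cage card may be wrong or list the parental cross.

Genotype all seven by PCR from ear clips or leftover tissue, with a known carrier, a wild type and an internal control amplicon. Check the other room's breeding records too, in case their age or strain is also wrong.

If they are carriers, suspect inherited transgene silencing, which absent GFP mRNA after LPS would support, and avoid breeding from that branch.

Either way, exclude them from the reporter analysis for failing the positive control, and report that. Your other four show roughly double the young frequency.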